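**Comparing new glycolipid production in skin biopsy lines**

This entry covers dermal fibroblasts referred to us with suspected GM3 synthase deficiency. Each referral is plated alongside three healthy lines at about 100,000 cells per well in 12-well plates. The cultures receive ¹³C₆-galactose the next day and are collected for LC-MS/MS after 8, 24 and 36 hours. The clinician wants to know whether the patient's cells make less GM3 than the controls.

1. Give unstarved cells 2.5 mM tracer in regular DMEM containing 25 mM glucose. Despite the expected dilution, this reportedly labels much better than glucose-free medium.
2. Do not compromise on low-glucose DMEM, which also appears to label poorly. The evidence is thin, so precede any change with a 24-hour pilot at 0, 5 and 25 mM glucose, keeping the tracer fixed.
3. Add M+6 and M+12 together for GM3, and likewise for lactosylceramide. Epimerization labels their glucose too, putting more than two-thirds of the labeled product at M+12.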